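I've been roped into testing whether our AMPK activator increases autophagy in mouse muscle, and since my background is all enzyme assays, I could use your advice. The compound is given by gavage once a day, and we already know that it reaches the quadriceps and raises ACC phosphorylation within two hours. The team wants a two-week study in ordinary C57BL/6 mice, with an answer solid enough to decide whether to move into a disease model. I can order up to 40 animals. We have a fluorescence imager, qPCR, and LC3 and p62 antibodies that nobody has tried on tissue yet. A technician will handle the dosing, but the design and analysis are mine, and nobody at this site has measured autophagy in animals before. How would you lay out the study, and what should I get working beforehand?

I'd measure flux by crossing vehicle or compound with saline or colchicine, which blocks autophagosome clearance. LC3-II is an intermediate, so its level alone can't distinguish faster formation from slower removal. Use eight mice for a pilot and 32 for four groups of eight, all one sex and about 10 to 12 weeks old.

Get the blot working first, using cultured cells with and without bafilomycin (100 nM, two to four hours) and spare muscle. Run 20 to 30 µg (up to 100 µg if muscle LC3-II is faint) on a 15% gel, transfer to 0.2 µm PVDF with low autofluorescence, and check linearity. Normalise LC3-II to total protein, and aliquot lysates because LC3 tolerates refreezing poorly.

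For the pilot, give four mice saline and four colchicine at 0.4 mg/kg intraperitoneally, 48 and 24 hours before collection, under your planned feeding conditions. This usually works in fed mice, but not in every lab, so proceed only if LC3-II clearly rises. Otherwise, don't raise the dose, as 0.6 mg/kg can be lethal. Pilot a longer, closely monitored fast during colchicine treatment, or leupeptin at about 40 mg/kg an hour or so before collection. Use the shortest fast that gives accumulation, and remember that you'd then be testing the compound's effect on fasting-induced flux. Get these options into the animal approval now.

In the main study, randomise across cages, gavage for 14 days, and add colchicine on the pilot schedule, watching for diarrhoea and weight loss. Track food intake too, because eating less induces autophagy. On the last day, remove food four to six hours before collection (or as the pilot required) and harvest two to four hours after gavage, interleaving the groups. Freeze quadriceps immediately, since slow handling activates AMPK, and bank a second muscle.

Blot blind, with all groups on every gel. Your primary test is the interaction in a two-way ANOVA: does colchicine raise LC3-II more with compound than with vehicle? Use phospho-ACC to confirm target engagement and p62 as support, with qPCR to check for transcriptional changes.

I'd advance on a clearly larger colchicine response, with the threshold agreed beforehand. Higher LC3-II with a smaller response suggests impaired clearance. Eight per group detects only large effects, so treat a wide confidence interval as inconclusive.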